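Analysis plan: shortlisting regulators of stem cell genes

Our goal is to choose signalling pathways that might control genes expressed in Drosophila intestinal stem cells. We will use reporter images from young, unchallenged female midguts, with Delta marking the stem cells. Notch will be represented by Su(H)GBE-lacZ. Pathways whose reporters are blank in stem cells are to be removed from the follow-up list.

Notch will be exempt from that rule, because Su(H)GBE-lacZ misses weak Notch-dependent target expression in these cells. We will instead stain for E(spl)mβ-lacZ, looking for faint signal in Delta-positive cells away from the much brighter enteroblasts. Identically imaged reporter-free guts will set background, and Notch RNAi will test dependence. The result will be qualitative, with no inference about how strongly cells are signalling at fixation. If effective knockdown abolishes the faint signal, Notch stays on the shortlist, however blank the synthetic reporter looks.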